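A hasty observer would call a long rat lymph vessel insensitive to flow when a modest pressure gradient fails to quiet its contractions. The same gradient usually works in short segments. The longer vessel's resistance probably leaves too little shear to trigger it.

Likewise, a weakened bacterial CRISPR system can look dead against phage while still excluding plasmids, probably because successive infection cycles swamp partial protection. Each test suits a strong response and overlooks a lesser one.

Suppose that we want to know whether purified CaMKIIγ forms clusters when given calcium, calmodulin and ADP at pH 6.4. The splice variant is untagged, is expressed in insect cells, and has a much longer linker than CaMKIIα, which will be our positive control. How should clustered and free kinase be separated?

Borrowing the reference's conditions would risk placing a different target below threshold. Here α resembles the short vessel or intact defence, and its customary 16,000 × g spin could make γ seem inert. For γ this is only a suspicion, but clusters of long-linkered CaMKIIβ do largely escape that spin, probably through being smaller or looser, and are detected at 100,000 × g.

Unlike the CRISPR case, this calls first for more force within one assay. Pre-clear at 100,000 × g for 45 minutes. Spin induced and non-induced samples at both forces for 30 minutes, keeping all spins at 4 °C. An induced increase only at the higher force would confirm the suspicion.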